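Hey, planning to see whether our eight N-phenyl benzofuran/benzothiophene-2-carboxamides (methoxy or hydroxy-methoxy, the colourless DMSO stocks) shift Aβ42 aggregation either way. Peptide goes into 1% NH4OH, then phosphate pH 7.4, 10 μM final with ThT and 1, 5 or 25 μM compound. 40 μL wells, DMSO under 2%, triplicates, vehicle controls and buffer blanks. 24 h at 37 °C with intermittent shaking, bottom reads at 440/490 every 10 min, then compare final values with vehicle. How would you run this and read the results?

ThT brightens when binding to amyloid restricts its internal rotation, so the signal reflects both the amount of fibril and the dye's access to it. If the compounds did nothing to aggregation, could the wells still differ from vehicle?

Aromatic compounds can fluoresce or absorb the assay light, but these carboxamides should absorb mainly in the ultraviolet, roughly below 370 nm. Losing even 10% of the excitation would require an absorbance near 0.05 at 440 nm. A compound doing that at 25 μM in a shallow well would give a visibly yellow stock. These stocks are colourless, so appreciable filtering or fluorescence is unlikely. Wells containing compound and ThT without peptide should match the dye blank, and would also reveal signal from precipitate.

A compound could also displace ThT from fibrils. That would require occupying a substantial share of the dye sites, which nothing here particularly suggests. It would mainly lower the curve without shifting its timing, and adding any hit to finished vehicle fibrils would expose it as an immediate drop.

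The plan can run as written. Dilute the peptide last, confirm that the final pH remains 7.4, match DMSO throughout, use roughly 10 to 20 μM ThT, and seal the black, clear-bottom plate well. Vehicle should rise to a plateau within 24 hours, and inactive compounds should track it. Average the last few blank-subtracted readings and express them as a percentage of vehicle. A dose-dependent decrease indicates inhibition of fibril formation, and an increase indicates promotion. Compare half-times too, since a compound can change the rate without changing the plateau, and confirm the strongest hits by electron microscopy or sedimentation.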